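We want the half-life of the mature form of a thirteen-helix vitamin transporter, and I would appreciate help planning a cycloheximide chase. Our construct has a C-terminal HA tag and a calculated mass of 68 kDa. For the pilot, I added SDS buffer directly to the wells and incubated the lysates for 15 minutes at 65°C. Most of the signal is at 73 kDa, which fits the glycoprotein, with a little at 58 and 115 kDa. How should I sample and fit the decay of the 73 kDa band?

First establish that the 73 kDa species exists before lysis. Direct SDS extraction with heating, even at 65°C, can turn most of a multipass protein into a well-defined aggregate about a quarter above the monomer. Atypical SDS binding could put your glycosylated monomer at 58 kDa. The comparison in step 4 matters most.

1. Split a harvest and reserve half for your current method. Freeze-thaw the remainder with protease inhibitors, then spin at 100,000 g for 30 minutes at 4°C.
2. Resuspend the membranes in buffered saline with inhibitors and 1% dodecyl maltoside. Mix overnight at 4°C, repeat the spin, and save the supernatant.
3. Denature it in reducing SDS sample buffer overnight at room temperature. Do not heat it.
4. Blot both preparations together. Upper bands that your method enriches at the cost of lower ones are likely aggregates. Use these lanes to choose the size range you will quantify. If 73 kDa is unaffected, it may be a true modified form.
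5. Incubate some mild extract at 37°C, sampling from 0 to 2.5 hours. Aggregates should build up over time.
6. Now digest mild extract, denatured at 37°C, with Endo H and separately with PNGase F. Carry a mock reaction, since the incubation can itself cause aggregation. A shift alone does not prove that a band is monomeric.
7. Verify that your candidate is full length using an N-terminal antibody alongside anti-HA, or by mass spectrometry. Smaller bands seen mainly from one end may be cleavage products. Compare with the endogenous transporter if you can detect it.

These checks will not reveal an aggregate's composition, and step 4 changes detergent and temperature together, so report your exact conditions.

Then run the chase using the gentle preparation throughout. Try 0, 2, 4, 8 and 12 hours initially. If the verified band decays exponentially, fit its loading-normalized intensity to I(t) = I(0) × exp(−kt). The half-life is ln(2)/k.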